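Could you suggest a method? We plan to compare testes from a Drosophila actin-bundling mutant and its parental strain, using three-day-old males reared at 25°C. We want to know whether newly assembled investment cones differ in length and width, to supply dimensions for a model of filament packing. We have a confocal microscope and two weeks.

Cone measurements make me ask whether an early event is being used to certify a later one. That is how a single moult in cholesterol-fed, hormone-deficient larvae gets mistaken for full rescue. In testes, coordinated cones, large bulges and fertility can coexist with failed individualization in about half the cysts, so claims of normality need electron microscopy of mature cysts, scored separately for enclosure and clearance.

Your question contains no such leap. The model needs the dimensions of new cones, and nothing that happens to the spermatids afterwards can change those.

Use ordinary phalloidin staining with a nuclear counterstain. Fix both genotypes together, collect confocal stacks with identical settings, and choose cones still beside the nuclei. Measure length and width, average them per male, and put those values into your model.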